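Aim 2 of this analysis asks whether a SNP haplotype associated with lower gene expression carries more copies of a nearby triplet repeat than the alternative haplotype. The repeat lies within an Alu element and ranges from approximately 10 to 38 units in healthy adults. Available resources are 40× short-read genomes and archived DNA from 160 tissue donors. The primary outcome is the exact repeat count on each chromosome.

Every donor compared will undergo deep long-read sequencing of amplicons primed in unique flanking DNA. Short reads will provide SNP haplotypes only. Although these alleles fit within a read, few reads span the longer ones, and standard callers can disagree with amplicons in most carriers. Apparent homozygotes will be included because missed alleles can look like clean calls.

One basecalling model and one set of repeat boundaries will apply throughout. Because nanopore offsets can persist at any depth, a subset will undergo capillary sizing before counts are declared exact or used as a benchmark.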